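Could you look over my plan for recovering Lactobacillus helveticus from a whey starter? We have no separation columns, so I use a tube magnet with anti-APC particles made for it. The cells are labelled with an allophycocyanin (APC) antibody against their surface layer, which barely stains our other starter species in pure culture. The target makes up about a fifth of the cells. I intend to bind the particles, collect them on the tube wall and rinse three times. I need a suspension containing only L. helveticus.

Add a short trypsin digestion between particle binding and the magnet. Other bacteria can adhere to your target, apparently through surface proteins, and will follow it to the tube wall however specific the antibody is. Rinsing mostly removes free cells.

After binding, wash in serum-free separation buffer and pellet at 13,000 × g for 5 minutes. Draw off all the liquid, since any serum left from staining inhibits the enzyme. Resuspend in about 500 µL of 0.25% trypsin-EDTA and incubate for 15 minutes at 37 °C. Then collect and rinse as planned, saving the supernatant. The digestion can free the neighbours while leaving the target fluorescent and magnetic.

Support for this is limited to one strain and antibody on columns, so leave half of your first labelled sample undigested. Compare captured and unbound fractions by cytometry, with gates from pure cultures, and check surface staining under the microscope. You want fewer unlabelled events in the captured fraction at similar target recovery. Shorten the digestion if recovery suffers. Plate and sequence too, because a mixed clump registers as one positive event.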